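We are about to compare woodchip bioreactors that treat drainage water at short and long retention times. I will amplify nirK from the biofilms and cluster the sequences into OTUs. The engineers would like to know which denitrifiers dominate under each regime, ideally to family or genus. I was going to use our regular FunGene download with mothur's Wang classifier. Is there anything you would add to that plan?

How many functional-gene OTUs get named can depend heavily on the reference database. For nrfA in agricultural soil, plain FunGene lineages strand many abundant responders at Bacteria, whereas clade-labeled references strand far fewer. Whether labels or closer sequences are responsible is unresolved, and the benefit is not established for nirK or woodchips, so test it.

Curate nirK references with established clades, including environmental clones, and pad missing ranks. Save one copy with plain lineages and another with each sequence's gene clade prefixed to every rank. Withhold some sequences of known identity from both copies and from your FunGene download. Classify those and your OTUs against all three at a single cutoff, such as 50% bootstrap support. Count errors on the withheld sequences and useful names among your dominant OTUs. Tally clone-only matches separately, as clades without an identified organism.

If FunGene reliably names what the engineers need, stay with it. If the plain curated copy supplies the gain, use those references. Keep prefixes if they add further names without extra errors. If neither copy helps, look for closer references.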